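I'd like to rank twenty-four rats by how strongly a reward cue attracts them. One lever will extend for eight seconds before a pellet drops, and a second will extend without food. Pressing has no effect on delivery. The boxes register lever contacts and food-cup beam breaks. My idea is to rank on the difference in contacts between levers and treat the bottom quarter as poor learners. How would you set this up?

Keep the ranking for lever attraction separate from the judgment about learning. A rat that goes to the cup whenever the rewarded lever appears has learned, even if it never touches that lever.

Checking a single cup measure won't be enough either. In Pavlovian food discriminations, some rats show their learning in magazine entries or latency with little difference in time, and others show it in time but not entries. Whether lever counts, duration and latency diverge similarly is something to check in your boxes.

1. Log the start and end of every contact and cup visit during the eight seconds.
2. At both locations, calculate count, percent time and latency per trial. Use eight seconds as the latency when there is no response.
3. Report each rat's difference between rewarded and unrewarded trials on all of these. This is your main protection against mislabeling a learner.
4. Repeat the calculation for odd and even trials late in training. If the lever measures show no repeatable disagreement, retain your contact ranking and list the others with it.
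5. If some rats miss the same cup measure in both halves but discriminate on another, z-score cup entries, time and eight minus latency within each rat, with both cues pooled. Compare their mean with the first component of a per-rat principal component analysis, signed toward greater responding. Carry the mean into your next study as a supplement unless the component separates the cues better.
6. You could try that recipe on the lever measures, though this would be an untested extension. Standardizing within rats removes their overall response levels, so the result would describe cue discrimination and could not rank total lever engagement.

Calling the bottom group impaired, or merely different in style, would take an independent learning test. For this study, label them "low lever contact" and show their three cup measures beside their ranks.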